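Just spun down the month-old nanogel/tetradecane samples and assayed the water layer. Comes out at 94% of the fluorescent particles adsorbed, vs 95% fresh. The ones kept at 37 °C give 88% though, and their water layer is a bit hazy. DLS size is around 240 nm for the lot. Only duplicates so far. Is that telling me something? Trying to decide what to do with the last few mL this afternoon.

Possibly, but my best bet is that the haze is small droplets left in the water layer, whose nanogels are being counted as free. Carrying over just 6 or 7% of the droplet surface would explain the whole gap. The alternative is real release at 37 °C, perhaps as droplets coarsen and lose surface area, which would mean the free fraction has doubled from 6 to 12%. Unchanged DLS size can't separate these, and duplicates only make it a hint. Both DLS size and adsorbed fraction can hold steady while droplets grow, so check your saved runs for a rise in polydispersity.

Before touching the last few mL, respin the water layers you already have, both hazy and clear. Bring them to the same room temperature and spin at the same speed for two or three times as long. Spinning harder could break droplets and release particles, and chilling risks freezing the tetradecane at about 6 °C. Draw from well below the surface with a fine needle, avoiding any pellet, and reassay.

If a faint cream forms and the result returns to about 94%, it was carryover. A pellet suggests aggregated nanogels, which you should resuspend and count as unadsorbed. If the layer clears without a pellet but keeps its extra fluorescence, something has been released. Put that through a centrifugal ultrafilter that retains the nanogels, since a fluorescent filtrate would reveal dye lost during warm storage. If your nanogels are thermoresponsive, haze that clears on cooling alone points to collapsed or reversibly aggregated particles.

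Then use the remaining emulsion for small triplicates from each storage condition with the longer spin, perhaps 200 to 300 µL each if your assay allows. Measure the pH too, as drift changes the brightness of dyes such as fluorescein. Keep about 1 mL of each, unspun, at its storage temperature.

If the gap survives with clear water layers and no free dye, treat it as modest particle loss at 37 °C, and use that reserve in two weeks to see whether it is progressing. In that case, or if polydispersity rose, also look for large droplets by microscopy and, if available, compare distribution widths with a fresh batch by analytical centrifugation, which separates droplets by size. Tetradecane ripens slowly, so there may be little growth, but warmth speeds it up.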